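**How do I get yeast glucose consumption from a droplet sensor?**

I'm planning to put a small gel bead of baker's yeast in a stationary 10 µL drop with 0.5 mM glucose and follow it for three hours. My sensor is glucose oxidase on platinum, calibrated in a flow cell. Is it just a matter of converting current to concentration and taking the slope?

Run yeast-free drops for the full three hours first, with an additional electrode coated in enzyme-free gel. Your sensor makes hydrogen peroxide, which can collect in still liquid and mask consumption. Some setups show little interference for an hour at your volume and concentration, but a longer run might differ.

If the extra electrode stays quiet and evaporation-corrected glucose reads true, use your calibration and keep those controls in each run.

If its signal is substantial, a two-species fit may recover the depletion. Calibrate on both sides of the run, track volume as V(t) = V0 − E·t, and fit the baseline-subtracted current:

I·V(t)/V0 = a·exp(−kP·t) + c·exp(−k·t)

You're assuming uniform mixing, linearity and first-order uptake. Provisionally call the faster rate k (glucose removal) and the other kP (peroxide clearance), and don't use complex solutions. At 50% peroxide collection, subtract slope/(Faraday's constant × V0) from k, then multiply by the glucose left, C0·V0·exp(−k·t), to get consumption.

Assay a few yeast drops harvested along the way, and go with those numbers if the fit misses them.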